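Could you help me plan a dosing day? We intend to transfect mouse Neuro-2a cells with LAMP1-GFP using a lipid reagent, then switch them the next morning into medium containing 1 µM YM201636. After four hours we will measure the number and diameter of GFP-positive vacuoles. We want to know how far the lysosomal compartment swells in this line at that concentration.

Put a wash between transfection and dosing. YM201636 precipitates easily when transfection reagents are present. That comes from informal bench experience, with leftover reagent the likely but unproven cause. Washing first works in transfected HeLa cells, so start there for Neuro-2a.

Dilute the drug into fresh medium that has never touched transfection reagent. Take off the old medium and wash at least three times with complete medium, including the vehicle wells. Add the drug medium, then search the wells for precipitate under the microscope before you measure anything.

Swelling alone won't confirm that you delivered 1 µM. HeLa cells respond mildly to four hours at 100 nM, a tenth of your dose, and your line may be more or less sensitive.

On the first run, give the same drug medium to equally washed mock-transfected and untransfected cells, and compare vacuole counts early, before they plateau. A mock-transfected vehicle well will show what reagent particles look like. If the counts agree and you see no drug precipitate, go on to the diameter measurements.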